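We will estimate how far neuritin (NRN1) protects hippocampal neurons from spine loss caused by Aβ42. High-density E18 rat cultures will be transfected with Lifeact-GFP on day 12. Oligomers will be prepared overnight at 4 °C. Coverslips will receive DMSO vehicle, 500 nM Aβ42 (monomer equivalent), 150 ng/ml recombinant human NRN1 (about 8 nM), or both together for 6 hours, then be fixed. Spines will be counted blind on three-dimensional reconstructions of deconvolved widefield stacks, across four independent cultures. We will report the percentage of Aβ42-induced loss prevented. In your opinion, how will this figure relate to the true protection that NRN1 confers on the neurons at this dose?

I start with what the count responds to, which is protrusions containing enough Lifeact-GFP to be resolved. A spine that shrinks or loses actin could be scored as gone, and Lifeact can itself alter actin dynamics. However, all four groups share the label and optics, and deconvolved stacks should resolve most spines at moderate expression. Serious distortion would need a large, treatment-specific change in visibility, which I have little reason to expect.

Could I see rescue if NRN1 did nothing to the neurons? It might bind Aβ42 in the medium. There are about 60 Aβ monomers per NRN1 molecule, although assembly into oligomers narrows that gap, perhaps to a few particles per NRN1 or fewer. Stoichiometry alone therefore cannot exclude it. But NRN1 would have to capture much of the toxic fraction with roughly nanomolar affinity, and disable it, despite competition from the remaining peptide. The oligomers are preformed, so slowing their initial assembly would not help either. I know of no basis for such potent binding, whereas 8 nM is a reasonable concentration for a neurotrophic signal. I consider neutralisation unlikely.

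NRN1 could also add spines independently, concealing an undiminished loss. The NRN1-only coverslips reveal this: without protection, Aβ42 would lower density as much with NRN1 present as without it.

I therefore expect the figure to be a fair estimate of the true protection at this dose over six hours. I would calculate it as 100 × [1 − (NRN1 alone − combined)/(vehicle − Aβ42 alone)], with DMSO matched throughout. If NRN1 alone leaves density unchanged, this reduces to the simple percentage rescued. Its precision will depend mainly on Aβ42 producing a clear loss, since that is the denominator.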